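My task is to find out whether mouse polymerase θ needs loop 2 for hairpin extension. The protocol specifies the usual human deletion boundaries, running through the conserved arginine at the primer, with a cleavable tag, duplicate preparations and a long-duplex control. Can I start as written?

This cut spans pieces with different jobs. Whenever one intervention disables several functions, the intended one looks more necessary than it is. Shuffling a simulated network's connections erases learned wiring but probably destabilises firing too, inflating the wiring's apparent worth.

I'd be losing a primer contact along with the loop, and might blame the loop for both. The duplex can't separate them, since that contact might matter only on awkward substrates.

In fish, this deletion's hairpin defect comes from the boundary arginine, and putting it back restores activity. I suspect mouse is similar. Before starting, I'll order an interior deletion, the single-residue add-back and an arginine-to-alanine mutant. I'll titrate them a thousandfold, and credit the body only if folded deletions that keep the hinge are still impaired.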